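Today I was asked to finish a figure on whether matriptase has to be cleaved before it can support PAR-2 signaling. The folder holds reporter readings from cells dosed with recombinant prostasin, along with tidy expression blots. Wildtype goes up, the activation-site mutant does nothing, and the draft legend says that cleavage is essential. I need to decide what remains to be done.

Zymogen-locked matriptase can ignore soluble prostasin while remaining able to signal. That makes the legend premature, however good the wildtype control and blots look. I will repeat the experiment with no added protein, cotransfecting full-length, active prostasin with its membrane anchor and keeping HAI-1 equal throughout. Inactive prostasin and no-matriptase wells will show me background. R614Q should then come close to wildtype, and I will trust no negative until it does. If our mutant responds too, the legend must change, although I will not have proved that anchorage explains the difference.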